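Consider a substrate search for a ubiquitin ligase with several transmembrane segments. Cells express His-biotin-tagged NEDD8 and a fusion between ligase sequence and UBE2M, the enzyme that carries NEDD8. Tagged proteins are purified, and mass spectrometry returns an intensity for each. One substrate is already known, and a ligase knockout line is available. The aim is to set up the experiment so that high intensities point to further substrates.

Start from what produces a signal. The fusion must be present, its UBE2M must be loaded by the E1, a protein must bind, and NEDD8 must reach a lysine on that protein. As a rough bookkeeping model:

Signal ≈ background + k × fusion abundance × fraction loaded × substrate occupancy × transfer efficiency.

Here k covers labeling time, recovery and detection.

An expression blot measures only abundance. Keeping the native membrane region is an attempt to protect occupancy. Neither establishes loading or transfer, and if either of those approaches zero, only background remains. An expressed fusion lacking just the RING can therefore be nearly silent.

Conversely, no term inherently requires an anchor. A soluble domain that binds a membrane protein's exposed surface or ubiquitin chain can label it. Better access might favor compact fusions, but that explanation is unproven, and practical evidence is limited to one ligase. Since the product cannot be predicted from architecture, it must be measured across designs.

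1. Vary the design. Build three RING-free fusions containing, respectively, the smallest plausible cytosolic substrate- or ubiquitin-binding domain, that domain continued through its neighboring binding region, and the whole remaining ligase.
2. Establish the baseline. Express each with tagged NEDD8 in knockout cells, in parallel with unfused ligase.
3. Measure the product. After verifying expression, require both increased total NEDD8 conjugates and modification of the known substrate. This choice matters most, since no later analysis can recover labeling that never happened.
4. Allow for boundary effects. Screen two passing fusions where possible, using nickel followed by streptavidin, and look for known partners. Hit count does not measure specificity.
5. Estimate incidental labeling with unfused UBE2M and a binding-defective fragment.
6. Test the intact ligase by endogenous co-immunoprecipitation, purified protein binding, and denaturing ubiquitination assays after altering its level.

The last step follows because occupancy on a fragment differs from native recognition. It can include other ligases' ubiquitinated targets and omit substrates recognized within the bilayer.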